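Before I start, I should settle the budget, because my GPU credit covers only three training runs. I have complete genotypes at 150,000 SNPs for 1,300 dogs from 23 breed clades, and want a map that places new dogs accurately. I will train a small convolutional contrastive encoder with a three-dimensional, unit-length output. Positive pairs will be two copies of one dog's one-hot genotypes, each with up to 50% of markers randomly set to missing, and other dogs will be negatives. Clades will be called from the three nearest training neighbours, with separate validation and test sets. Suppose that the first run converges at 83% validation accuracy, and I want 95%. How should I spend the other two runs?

Validation accuracy records whether an unseen dog lands beside training dogs of its own clade. The loss rewards something different, namely that two copies of one dog land together and away from every other dog, including its relatives. Training can therefore converge while clade placement stays mediocre.

Three dimensions could be the limit, since unit length leaves only the surface of a sphere. But that surface has room for 23 patches, and enlarging the output would sacrifice the map without changing what is rewarded. Longer training is unpromising after convergence. The neighbour rule may cost a little in small clades, but is unlikely to explain twelve points and needs no training run to change.

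That leaves the positive pairs. Even at the heaviest masking, each copy retains 75,000 markers, and the two share about 37,500, all agreeing exactly. Dog breeds are also known to have long stretches of linked markers, so much of the hidden information is redundant. Each copy is thus an almost perfect fingerprint. The encoder can memorise a position for each training dog from individual quirks, with little pressure to place a relative nearby. A new dog differs in actual genotype values, which the encoder has never been taught to tolerate.

Raising masking modestly would leave that shortcut intact. Hiding nearly everything and falsifying some of the remainder should weaken it, while ancestry, spread across many thousands of allele frequency differences, should survive better. This is the likeliest explanation, although admixed dogs or doubtful labels may put 95% out of reach.

The second run should keep the architecture and make the pairs much harder. For each copy, draw the masking rate from near zero to about 99%, so complete genotypes remain familiar, and shift a random fraction of markers, up to perhaps 40%, by one allele. Spend the third run on that alteration rate, raising it if validation improves but falls short, and lowering it if even the training clades blur. Choose on validation, then score the test set once.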